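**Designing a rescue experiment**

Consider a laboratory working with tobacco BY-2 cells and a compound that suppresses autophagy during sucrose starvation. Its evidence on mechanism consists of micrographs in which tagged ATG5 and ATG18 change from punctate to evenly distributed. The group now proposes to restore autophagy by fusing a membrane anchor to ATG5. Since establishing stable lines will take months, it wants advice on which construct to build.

The proposal assumes that ATG5 has left the membranes, yet only its clustering has been observed. Early proteins can lose their puncta while remaining, or building up, on structures too small to detect. An anchor would then supply something the cells already have. The choice of construct should wait for the following test.

1. Set up fed cells, starved cells with solvent, and starved cells with compound, reproducing the imaging conditions.
2. Disrupt them in chilled, detergent-free sucrose buffer. Remove debris with two spins of 15 minutes at 1,600 × g, set aside whole lysate, and sediment membranes for 20 minutes at 137,000 × g.
3. Probe the lysate and both fractions for ATG12–ATG5 and ATG18. Verify separation with a PIP aquaporin and soluble UGPase, using antibodies that recognize the tobacco proteins.
4. Normalize each pellet band to the aquaporin, then divide the compound value by the solvent value from the same experiment.
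5. Assess lipidation after roughly 30 minutes on a 13% gel with 6 M urea. Arabidopsis wild-type and atg5 null extracts offer a guide to ATG8–PE, although the tobacco band needs its own confirmation. Follow a time course with and without concanamycin A to account for turnover.

An anchor is worth trying if ATG5 leaves the pellet while its total amount and conjugation hold steady. If early proteins remain or increase and ATG8–PE declines, rescue should target events after binding, up to and including lipidation. If association and lipidation both persist, investigate assembly, remembering that lipidation does not prove normal initiation.

Before abandoning the anchor, use flotation to check that the retained protein is not aggregated. A crude pellet also cannot show that ATG5 occupies the correct membrane, which immunoelectron microscopy can test. Finally, a mechanism based on one compound is tentative, so confirm that the cells are viable and seek genetic support.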